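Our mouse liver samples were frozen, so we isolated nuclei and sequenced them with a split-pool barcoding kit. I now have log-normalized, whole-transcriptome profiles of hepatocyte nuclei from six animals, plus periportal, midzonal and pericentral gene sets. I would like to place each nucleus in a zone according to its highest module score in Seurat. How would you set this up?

In nuclei, as in whole cells, the most expressed genes differ enormously in abundance, and markers are often among them. Seurat treats that whole range as one control bin. This biases each gene set differently and can crowd similar hepatocytes into one zone, even with no shared markers.

I would go straight to Adjusted Neighborhood Scoring. Put the hepatocyte nuclei from all six mice together and arrange the genes by mean expression. Leave out markers among the 50 highest, adding others if a set runs short. For each set, remove its members from the ordering and average the gene means over every stretch of 100 consecutive genes. Then, crucially, use the stretch closest to each marker's mean as its controls. A nucleus's score is marker expression minus mean control expression, averaged across the set. Choose the zone that scores highest.

Verify that each score averages roughly zero and that no zone wins across all independently identified groups. Keep the numerical scores too, because zonation is a gradient, and read them as relative to these nuclei.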